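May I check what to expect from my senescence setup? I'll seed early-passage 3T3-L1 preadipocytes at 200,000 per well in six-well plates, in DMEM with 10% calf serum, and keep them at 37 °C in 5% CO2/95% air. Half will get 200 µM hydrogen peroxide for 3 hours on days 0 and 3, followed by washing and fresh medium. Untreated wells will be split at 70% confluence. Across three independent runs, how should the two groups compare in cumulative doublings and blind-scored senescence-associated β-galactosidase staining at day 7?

Your comparison depends on the untreated cells continuing to proliferate, so the oxygen level deserves a thought. Atmospheric oxygen does drive primary mouse fibroblasts into senescence over successive passages. However, 3T3-L1 is an immortalised line established and routinely grown in air. Oxygen would have to arrest a large share of your controls within a week to obscure the result, which is very unlikely at early passage. Both groups also share that exposure, so the difference remains attributable to peroxide under these conditions.

Crowding could matter because confluent cells stop dividing and can stain for β-galactosidase without being senescent. Splitting controls at 70% deals with that, although at your seeding density the first split will probably come within a day or two. Treated cells should grow much more slowly, and you can apply the same threshold if any wells approach it.

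You should see clearly fewer cumulative doublings and considerably more staining after peroxide. As rough estimates, expect five to eight doublings in controls by day 7, with about 10% or fewer cells positive. Treated wells should manage around zero to three net doublings, with a large fraction, plausibly half or more, staining positive and many cells looking enlarged and flat. Some early cell loss is likely and will contribute to the lower net doublings. The exact size will depend on peroxide freshness and dose per cell, but the direction should hold across all three runs and would be consistent with peroxide-induced premature senescence.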